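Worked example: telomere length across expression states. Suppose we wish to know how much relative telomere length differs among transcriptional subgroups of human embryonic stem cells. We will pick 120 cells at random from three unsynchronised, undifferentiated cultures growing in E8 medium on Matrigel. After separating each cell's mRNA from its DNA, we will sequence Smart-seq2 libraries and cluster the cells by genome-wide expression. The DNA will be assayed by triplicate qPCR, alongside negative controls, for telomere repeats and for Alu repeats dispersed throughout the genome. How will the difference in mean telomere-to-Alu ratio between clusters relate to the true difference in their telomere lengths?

Let's start with what one cell supplies: about 6 pg of DNA, 92 telomeres and roughly two million Alu copies before replication. If we divide that among six reactions, each gets only about 15 chromosome ends, giving roughly 25% sampling noise per well. Pooling the triplicates and averaging over perhaps 30 to 40 cells per cluster brings that contribution down to a few percent. Assay noise adds to it, but neither favours a particular cluster.

Now we consider the cell cycle. Roughly half or more of these cells will be in S phase, and phase may well shape the expression clusters. A G2 cell has twice the telomeric DNA of a G1 cell, but also twice the Alu, so the doubling cancels.

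What remains is replication timing. Alu-rich regions tend to replicate early, whereas human telomeres replicate throughout S phase. If a mid-S cell has copied roughly 70% of its Alu and 50% of its telomeres, we get 1.5 divided by 1.7, or about 12% too low. The error shrinks towards both ends of S phase, so even clusters sorted cleanly by phase would differ by only roughly 5 to 10%, and mixed clusters by less. That could not produce or erase a difference of 30%.

We therefore expect the difference in mean ratio to track the true relative difference approximately in proportion, so a cluster with 30% shorter telomeres should read about 30% lower. Only for gaps of around 10% or less would we need to compare cells within the same phase before interpreting them.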